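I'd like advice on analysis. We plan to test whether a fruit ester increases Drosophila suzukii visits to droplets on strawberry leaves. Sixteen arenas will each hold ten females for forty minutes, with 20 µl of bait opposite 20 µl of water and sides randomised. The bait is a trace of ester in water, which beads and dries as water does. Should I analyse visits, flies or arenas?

Any analysis depends on what separates the treatment from its blank, so I looked at that first. If a treatment supplies bulk or persistence that the control lacks, the statistics will assign those effects to its chemistry. This happens with pastes and gels, because these flies visit even foodless agar much more than water. Such baits need an agar partner, with agar against water run alongside.

Your bait, however, has the same volume, shape and lifetime as its blank. Take out the ester and you have exactly the droplet on the other leaflet, so water is the matched control and the design can stand.

Use arenas, since flies sharing one aren't independent and each may visit repeatedly. Total the visits to each droplet, run a paired test on the sixteen pairs, and report the ester-to-water ratio with its confidence interval.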